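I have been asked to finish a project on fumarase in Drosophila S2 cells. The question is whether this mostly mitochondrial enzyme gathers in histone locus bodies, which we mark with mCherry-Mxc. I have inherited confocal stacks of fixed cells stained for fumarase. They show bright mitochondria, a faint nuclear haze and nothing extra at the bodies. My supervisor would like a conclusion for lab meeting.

First I must try this very antibody on bodies that I know contain fumarase. I will express GFP-fumarase with its mitochondrial targeting sequence removed and its epitopes kept, alone and with mCherry-Mxc. Those cells get our usual protocol beside fresh experimental coverslips, all with a far-red secondary.

The bright mitochondria cannot settle this, because an antibody can work elsewhere and miss its target in nuclear puncta. Staining mCherry would test entry, but fumarase's epitopes could still be masked.

I will find bodies by GFP, include dim cells, and confirm that diffuse fusion stains. After subtracting background, I will divide body intensity by neighbouring nucleoplasmic intensity in both green and far-red. Endogenous staining gets its own exposure.

If both ratios rise together, I can report no detectable endogenous enrichment. If only GFP rises, recruitment is undetermined, and I will try another fixation or antibody. If GFP never reaches the bodies, I have validated nothing. The fusion itself cannot prove native recruitment. Evidence for such blindness is thin, so I need to check our own cells.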